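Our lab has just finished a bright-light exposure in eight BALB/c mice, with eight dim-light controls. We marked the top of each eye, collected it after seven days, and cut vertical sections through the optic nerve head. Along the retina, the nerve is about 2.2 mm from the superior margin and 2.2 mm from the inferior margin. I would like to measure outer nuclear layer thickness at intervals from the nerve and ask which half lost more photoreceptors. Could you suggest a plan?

Your design is suitable. Dividing at the nerve misleads when it lies away from the middle of the retinal arc, as in adult zebrafish, where its ventral position can make ventral damage count as dorsal. Your nerve is equally far from both margins, so it already divides the section into halves. Go ahead with the standard thickness profile.

1. Code the slides so that the person measuring does not know the exposure group. Choose about three sections per eye that pass through the nerve head, and reject folded or obliquely cut ones, which distort thickness.
2. Identify the superior side from your orientation mark, and set the center of the nerve head as zero.
3. Follow the curve of the retina in each direction, placing a measurement point every 0.25 mm out to 2.0 mm. This gives eight positions per side.
4. At each point, measure outer nuclear layer thickness perpendicular to the layers. Average corresponding positions across sections to obtain one profile per mouse.
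5. Calculate percentage loss at each position as 100 × (1 − exposed thickness / mean control thickness). Use controls at the same position, since the layer normally thins toward the periphery.
6. Average the losses on each side, and subtract inferior from superior for each mouse. Report the mean paired difference and its confidence interval, treating the eight exposed mice as your replicates.
7. Plot thickness against distance from the nerve for both groups, so that readers can see any local trough hidden by the averages.

Most nuclei in this layer belong to rods in mice, so the profile mainly describes rod loss. Any claim about cones will need a cone label. You can report the two sides as superior and inferior halves, although greater loss in one does not by itself show that its cells are intrinsically more sensitive.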